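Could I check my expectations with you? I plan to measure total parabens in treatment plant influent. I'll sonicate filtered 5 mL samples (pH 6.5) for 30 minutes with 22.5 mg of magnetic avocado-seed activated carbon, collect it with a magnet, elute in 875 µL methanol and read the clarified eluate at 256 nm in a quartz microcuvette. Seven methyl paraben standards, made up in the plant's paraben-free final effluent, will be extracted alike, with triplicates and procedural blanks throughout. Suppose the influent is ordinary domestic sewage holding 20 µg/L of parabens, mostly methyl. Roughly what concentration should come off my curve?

Let's start with the signal we want. Going from 5 mL to 0.875 mL concentrates 5.7-fold, so full recovery gives about 114 µg/L, or 0.75 µM. With a molar absorptivity near 16,000, we get only 0.012 absorbance in a 1 cm cell.

Now suppose our blanks and curve look fine but the answer is wrong. What did they never see? They never saw the organics that treatment removes. Filtered influent typically absorbs roughly 0.3–0.8 near 256 nm, against 0.1–0.2 for effluent. Activated carbon collects many of these aromatics, methanol releases some, and one wavelength cannot distinguish them from parabens. Our standards cancel only the effluent's share.

If the excess absorbance is 0.3, recovering just 0.7% of it would match our paraben signal. A plausible 10–30% recovery adds roughly 0.2–0.5. Competition for the carbon might lower paraben recovery, but that cannot offset so much background.

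We should therefore expect hundreds of µg/L, possibly over 1,000, instead of 20. The exact figure will depend on the sewage and say almost nothing about parabens. Standard addition won't remove this background, so we need to separate the eluate by HPLC, preferably with MS/MS, and sum the individual parabens.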